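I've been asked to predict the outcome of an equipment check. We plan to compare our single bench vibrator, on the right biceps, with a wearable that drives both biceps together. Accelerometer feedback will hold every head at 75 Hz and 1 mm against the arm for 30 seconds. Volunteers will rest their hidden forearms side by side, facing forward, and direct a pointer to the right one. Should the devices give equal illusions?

The obvious doubt is whether a small wearable motor sags under load, but the feedback control takes care of that.

So the measured arm gets the same input either way. What else changes? Swapping devices also changes the input to its twin, lying right alongside. I can restrict my question to one limb, but I can't restrict the evidence that the brain uses to answer it. If some of that evidence is the imbalance between sides, a symmetrical stimulus will supply less of it.

The bench unit creates an imbalance in spindle firing, and the wearable evens it out. An equally good wearable would then look weaker, and we might reject it or send it for a needless redesign.

I'll predict a shortfall of about 2–3°: if the bench unit gives 12°, the wearable should give 9–10°. That size is an empirical guide from a narrow range of people, and the imbalance account is only the probable explanation. The practical point is that pointing to one arm doesn't isolate it from vibration of the other biceps while the forearms are parallel.

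I'll ask for the left forearm to be supported about 90° outward, at unchanged elevation, with both devices. That should leave a gap of only around 0.5° if they are equivalent. We'll randomise at least three trials per device and confirm baseline recovery each time, since most of an illusion can linger 30 seconds after switch-off.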